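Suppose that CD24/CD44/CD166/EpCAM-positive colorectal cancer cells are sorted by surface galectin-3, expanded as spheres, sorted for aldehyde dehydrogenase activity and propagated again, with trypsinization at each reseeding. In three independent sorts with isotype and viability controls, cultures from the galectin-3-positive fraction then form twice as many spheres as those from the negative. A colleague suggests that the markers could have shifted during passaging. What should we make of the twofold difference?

I can easily believe that the markers shifted, since surface phenotypes are plastic and these cells have been through several rounds of growth. But what would that do to the comparison? The cultures are defined by the fraction they came from, which remains true whatever they express now. If positive cells lost galectin-3 and negative cells gained it, I would expect the cultures to converge, shrinking the difference. To create a twofold gap unrelated to the starting fractions, drift would have to favour the same arm in three independent sorts under identical handling, which seems unlikely. If the fractions reproducibly evolve differently, that is itself a difference between them.

I also wonder about trypsin stripping surface proteins. Both arms receive it, though, and the proteins are replenished during growth. The second sort measures an intracellular enzyme, so it doesn't depend on intact surface epitopes.

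I would take the result as it stands: after aldehyde dehydrogenase selection and propagation, cultures derived from galectin-3-positive cells have about twice the sphere-forming capacity. Restaining would show whether they are still positive, and a knockdown would test whether galectin-3 causes the advantage, but neither is needed to accept that the original sort predicts a lasting functional difference.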